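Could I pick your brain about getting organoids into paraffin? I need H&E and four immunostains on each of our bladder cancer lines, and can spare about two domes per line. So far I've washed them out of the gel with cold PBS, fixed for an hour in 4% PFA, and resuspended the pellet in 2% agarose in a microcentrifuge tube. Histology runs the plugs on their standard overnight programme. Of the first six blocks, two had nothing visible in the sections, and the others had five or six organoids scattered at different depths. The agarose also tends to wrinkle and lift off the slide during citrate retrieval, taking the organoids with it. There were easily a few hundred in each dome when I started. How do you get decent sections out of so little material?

Concentrate them in one flat plane. Two domes is plenty, but you're probably losing organoids on plastic and scattering the rest.

Pool both domes, precoat tips and tubes with 1% BSA, and fix as before. Spin at 200 g, tint with eosin and remove nearly all the liquid. Add 20 to 30 µL of warm HistoGel or agarose, transfer to a warm mould and let them settle before chilling. Ask histology to embed that face down, barely trim, and collect serial 4 µm sections, checking unstained ones for organoids.

For the lifting, trim excess gel, use charged slides, dry overnight and bake for an hour at 60°C. Retrieve at 95°C without boiling. If wrinkling persists, ask about longer dehydration. Try one expendable culture first.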